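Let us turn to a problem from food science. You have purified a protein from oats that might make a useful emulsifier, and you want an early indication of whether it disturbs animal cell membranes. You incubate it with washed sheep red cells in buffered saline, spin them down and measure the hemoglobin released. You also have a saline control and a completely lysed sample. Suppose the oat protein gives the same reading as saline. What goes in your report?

You can write only that it did not exceed saline. Cells stripped of plasma may burst without any help, and adding protein can spare them. Your ingredient might be saving some cells and breaking others.

So give the control cells protein too. Repeat with a matched concentration of bovine serum albumin in identical saline, and call that zero. Subtract its absorbance from both the oat and complete-lysis readings, divide the first difference by the second, and multiply by 100. We have no dependable figure for this protection, so compare saline with albumin yourself.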